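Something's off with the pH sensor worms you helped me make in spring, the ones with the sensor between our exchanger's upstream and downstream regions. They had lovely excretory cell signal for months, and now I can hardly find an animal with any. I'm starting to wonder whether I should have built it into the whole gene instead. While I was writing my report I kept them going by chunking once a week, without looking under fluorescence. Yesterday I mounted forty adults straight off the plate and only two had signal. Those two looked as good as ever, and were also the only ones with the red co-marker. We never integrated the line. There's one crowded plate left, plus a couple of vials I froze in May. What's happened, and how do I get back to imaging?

Your construct is fine, and there's no need to rebuild it. Unintegrated arrays pass to only some offspring, so chunking without selection let non-carriers take over. The two bright, red-marked animals show that the sensor still works.

Today, pick 10 to 20 red animals, ideally L4s, onto individual plates and keep those that transmit best. If the plate has starved, chunk it and pick a day or two later. You should be imaging in about a week. Thaw one May vial only if that fails.

From then on, pick red animals at each transfer and for imaging, and freeze fresh vials from an enriched population. For long-term use, consider integrating the array and outcrossing four to six times.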